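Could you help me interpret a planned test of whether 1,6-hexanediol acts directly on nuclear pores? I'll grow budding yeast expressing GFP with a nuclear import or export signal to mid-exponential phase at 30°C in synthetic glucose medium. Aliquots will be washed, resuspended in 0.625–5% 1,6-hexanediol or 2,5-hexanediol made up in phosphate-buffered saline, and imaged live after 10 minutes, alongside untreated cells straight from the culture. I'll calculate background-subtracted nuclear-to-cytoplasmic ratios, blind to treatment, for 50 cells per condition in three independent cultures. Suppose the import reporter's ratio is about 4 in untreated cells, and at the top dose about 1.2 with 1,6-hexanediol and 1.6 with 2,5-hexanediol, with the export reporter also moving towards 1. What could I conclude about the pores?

These reporters stay on one side of the nuclear envelope because active transport continually offsets passive leakage. That transport depends on the RanGTP gradient, and therefore on energy. Yeast deprived of glucose lose much of their transport activity within minutes, so both reporters can drift towards a ratio of 1 through perfectly intact pores.

Your treated cells spend ten minutes in glucose-free saline, while your controls remain fed. The fall from 4 therefore combines hexanediol exposure with starvation, and starvation could explain much of it. The isomers share the buffer, so a reproducible difference between 1.2 and 1.6 would indicate a stronger effect of 1,6-hexanediol, but wouldn't locate it at the pore. A dose trend would have the same limitation.

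You could conclude that compartmentalisation is lost, but not that hexanediol acts directly on pores. Repeat with the diols in glucose medium and identically handled controls, adding saline alone to measure its contribution. Then test directness by measuring entry of a normally excluded, inert probe into isolated nuclei.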